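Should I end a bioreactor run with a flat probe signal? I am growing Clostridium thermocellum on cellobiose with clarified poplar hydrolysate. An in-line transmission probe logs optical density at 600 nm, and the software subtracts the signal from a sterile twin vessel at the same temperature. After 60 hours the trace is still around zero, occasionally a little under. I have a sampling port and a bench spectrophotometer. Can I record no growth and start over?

Keep it running until you have read a sample against its own supernatant. Your probe responds to light absorbed by the liquid as well as light scattered by cells, just as a cuvette measurement does. Both wild-type and adapted C. thermocellum can make poplar hydrolysate paler, even to the point of negative readings. The sterile twin has no cells to do this, so modest growth and loss of color can cancel in your log.

1. Draw replicate, well-mixed samples from both vessels and read them against water at 600 nm.
2. Centrifuge them and promptly read the clear liquid, keeping dilution and path length unchanged.
3. Subtract each supernatant value from its whole-sample value. This gives cell OD, the number your decision should rest on.
4. Look at that difference for the sterile vessel. An appreciable value points to precipitate, which could also inflate the culture's result.
5. Subtract the culture supernatant from the sterile supernatant to estimate the hidden signal. It cannot exceed the sterile medium's absorbance against water.
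6. Compare cell OD with its starting value, and call growth if the increase exceeds replicate scatter. If you took no starting sample, keep sampling, but remember that a plateau now cannot exclude earlier growth. Next time, begin at inoculation and include a hydrolysate-free bottle to test the inoculum.
7. Check an unclear result with cell counts or washed-pellet protein. Changes in sugars and products since inoculation are supporting evidence, although acetate alone proves little because hydrolysate already contains it.

None of this means your culture did grow. The size of the fading effect is poorly established, and you should verify the subtraction against counts in your own broth. If the two supernatants match throughout, the twin is an adequate reference.

If biomass really has not increased, report no detectable growth over the hours observed. Inhibited cultures can take around 200 hours to start.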